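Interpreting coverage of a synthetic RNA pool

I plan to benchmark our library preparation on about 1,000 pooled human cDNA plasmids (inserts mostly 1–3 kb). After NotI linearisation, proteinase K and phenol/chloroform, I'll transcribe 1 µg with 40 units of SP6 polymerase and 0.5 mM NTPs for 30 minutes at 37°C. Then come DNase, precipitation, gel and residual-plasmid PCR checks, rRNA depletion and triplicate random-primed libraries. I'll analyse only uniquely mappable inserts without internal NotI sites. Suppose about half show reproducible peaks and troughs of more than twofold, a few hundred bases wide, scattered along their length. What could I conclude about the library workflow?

The interpretation depends on whether the RNA entering the workflow represents each part of an insert evenly. Each plasmid encodes one defined transcript, so alternative splicing cannot explain the pattern. Your filters exclude ambiguous mapping and templates cut internally by NotI, and the PCR checks for leftover plasmid.

That leaves the possibility that SP6 falls off some templates early, making the RNA uneven from the start. Consider what shape this would give. Transcripts begin at the promoter, so any molecule containing a downstream position also contains everything upstream. Premature termination can therefore produce a decline towards the 3′ end, or downward steps at strong stop sites, but it cannot make coverage fall and then recover. Scattered peaks and troughs would require abundant RNAs starting internally at many different places, which is implausible for a polymerase as promoter-specific as SP6. Inserts of 1–3 kb are also well within its normal range. Any truncation would add a slope beneath your pattern without explaining it.

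Sampling noise is no better an explanation, since it would not put the same features in the same places in three libraries. Sequence-dependent recovery would. Fragmentation, random priming, reverse transcription through structured regions and PCR all favour some fragments over others, and a width of a few hundred bases fits effects acting on library-sized pieces. Your design measures their combined effect, together with depletion and sequencing, so assigning it to one step would require varying that step.

You could conclude that the library preparation and sequencing workflow introduces reproducible, sequence-dependent coverage bias, exceeding twofold within about half of the transcripts analysed. Similar peaks and troughs in biological samples processed this way cannot, on their own, be taken as differences in RNA abundance or exon usage, even when replicates agree.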